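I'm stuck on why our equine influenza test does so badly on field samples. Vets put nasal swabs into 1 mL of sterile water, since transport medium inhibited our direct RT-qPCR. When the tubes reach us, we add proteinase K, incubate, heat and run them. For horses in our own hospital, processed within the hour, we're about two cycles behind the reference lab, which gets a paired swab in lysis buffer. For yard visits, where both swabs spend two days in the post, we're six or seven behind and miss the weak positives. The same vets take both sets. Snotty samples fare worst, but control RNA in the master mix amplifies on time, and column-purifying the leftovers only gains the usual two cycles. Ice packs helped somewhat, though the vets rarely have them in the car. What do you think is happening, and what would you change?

The RNA is most likely degrading in the post, before you add the proteinase K. Water bursts cells and leaves mucus RNases active for two days, while the reference lab's lysis buffer inactivates them. That fits the snotty samples and the benefit of ice. Your on-time control argues against inhibition, and columns cannot recover RNA that has already gone.

I'd first try prefilling the tubes with 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K, so it can digest RNases as soon as the swab goes in. The dilute enzyme keeps about two weeks at room temperature, but avoid hot cars. On arrival, incubate and heat the tubes unopened. This can preserve SARS-CoV-2 RNA in nasal fluid for three days at room temperature, but needs checking for equine influenza.

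Dry swabs are another option, since influenza RNA generally keeps reasonably well that way for a few days, though very mucous swabs stay damp and may deteriorate. On arrival, add 0.5 to 1 mL of the enzyme water, vortex, incubate and heat.

Compare options first. Spread aliquots of fresh, weakly positive nasal material from several horses, including snotty ones, onto swabs. Hold them in fresh and aged enzyme water, dry, in plain water or in guanidine lysis buffer, and test at zero, two and four days, at room temperature and about 30°C. Plain water should reproduce your extra four or five cycles, and a good replacement should lose only about one. Then confirm on paired yard swabs.

If prefilled tubes and dry swabs fall short, use the reference lab's lysis buffer for yard visits and extract those samples, since guanidine inhibits direct PCR. Your hospital workflow can stay as it is.

Meanwhile, don't rule out influenza on a negative swab posted in plain water.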